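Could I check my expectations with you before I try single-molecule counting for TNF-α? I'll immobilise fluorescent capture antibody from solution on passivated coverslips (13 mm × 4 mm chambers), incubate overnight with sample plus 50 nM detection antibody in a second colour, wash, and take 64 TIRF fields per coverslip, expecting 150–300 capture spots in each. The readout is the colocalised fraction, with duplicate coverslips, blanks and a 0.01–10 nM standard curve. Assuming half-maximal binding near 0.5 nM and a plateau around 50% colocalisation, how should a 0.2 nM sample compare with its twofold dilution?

I'll start with the binding curve. With a 50% plateau and half-maximal binding at 0.5 nM, 0.2 nM gives 50 × 0.2/0.7, or about 14.3% colocalisation, while 0.1 nM gives about 8.3%.

Could the surface deplete the sample and distort that? If I assume a field of roughly 5,000 µm², the 52 mm² chamber holds about 10,000 fields, or 1.5–3 million capture antibodies. Even 10 µL at 0.1 nM contains about 600 million TNF-α molecules. I would need around a hundred times more antibody for depletion to matter much, so I can set it aside.

That also means I'm imaging under 1% of the surface, which makes me wonder about sampling. Precision depends on the number of spots counted, however, and 64 fields supply about 10,000–19,000. The binomial standard error is roughly 0.2–0.4 percentage points, against a difference of six. Uneven antibody density largely cancels because I divide by the capture spots in the same fields. Even if patchiness tripled the error, the samples would remain clearly separated.

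I therefore expect about 14% for the sample and 8% for its twofold dilution above the blank, a signal ratio near 1.7. The shortfall from two is ordinary curvature as the sites begin to fill. Read through the fitted standard curve, with a matched diluent, they should return about 0.2 and 0.1 nM, so the plan looks sound to me.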